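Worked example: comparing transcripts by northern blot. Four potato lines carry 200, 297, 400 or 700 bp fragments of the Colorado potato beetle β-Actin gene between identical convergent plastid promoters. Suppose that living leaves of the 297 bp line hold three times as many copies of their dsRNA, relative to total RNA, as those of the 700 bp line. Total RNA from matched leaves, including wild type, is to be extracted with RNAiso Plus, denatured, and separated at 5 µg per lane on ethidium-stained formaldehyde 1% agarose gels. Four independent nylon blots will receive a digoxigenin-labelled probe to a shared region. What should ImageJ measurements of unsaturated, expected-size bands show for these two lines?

A northern band reports how much probe has hybridised. Because this probe recognises a shared region, each transcript offers the same target whatever its total length. Signal should therefore follow copy number. Three times as many 297 bp molecules amount to only about 1.3 times the mass of the 700 bp molecules, but that ratio would apply to a general stain.

One concern is that the longer duplex might resist denaturation or reanneal, hiding its target and inflating the ratio. However, heating in the usual formamide and formaldehyde buffer separates duplexes of these sizes, and formaldehyde in the gel keeps the strands apart. Substantial bias would require inadequate denaturation, which nothing here suggests.

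Length might also affect recovery or transfer. Erasing the difference would require a threefold advantage for the longer RNA. Yet both sizes precipitate efficiently with isopropanol after RNAiso Plus extraction, transfer readily from 1% agarose and bind well to nylon. Any bias should be modest, and equal total RNA loading matches the basis on which abundance was defined.

After background subtraction and normalisation to the stained rRNA, the 297 bp line should give roughly three times the integrated band intensity of the 700 bp line on each blot. Its band will run farther and may be broader, so integrated intensity is the appropriate measurement, with no correction for length. Wild type should show no corresponding band.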